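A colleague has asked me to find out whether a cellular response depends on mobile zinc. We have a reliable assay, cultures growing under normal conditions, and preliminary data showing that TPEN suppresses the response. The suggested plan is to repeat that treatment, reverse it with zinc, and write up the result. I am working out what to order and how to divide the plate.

Would reversal ever fail if the relevant metal were copper? I wouldn't expect it to. Zinc-filled TPEN is largely unavailable to either metal. Nor can I count on cells holding their Cu(I) too tightly, since oxygen converts whatever TPEN catches to Cu(II) and keeps the exchange moving. Hypoxia or high free zinc should weaken this, but I have no reason to assume either.

I'll therefore order PSP-2, which enters cells and is selective for Cu(I). My essential wells are vehicle, TPEN, PSP-2, and PSP-2 preloaded one-to-one with Cu(I). Zinc-loaded TPEN gets leftover space.

A viability pilot comes first, with the copper complex included. Around 10 µM PSP-2 for five hours is a starting point for fibroblasts. Neurons or long incubations need separate titration, with TPEN starting below 1 µM.

Suppression by free PSP-2, but not loaded PSP-2, would point to copper. Suppression by TPEN alone would favor zinc only once elemental analysis confirmed that PSP-2 removed copper. Even then, I'd want zinc imaging, because TPEN also takes manganese and iron.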